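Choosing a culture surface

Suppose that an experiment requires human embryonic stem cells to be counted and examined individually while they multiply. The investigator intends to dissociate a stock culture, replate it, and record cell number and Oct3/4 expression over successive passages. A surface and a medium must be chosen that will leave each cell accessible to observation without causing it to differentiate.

Plate roughly 10,000 cells/cm² on untreated polystyrene in fibroblast-conditioned medium, maintain 10 µM Y-27632 continuously, and split every 3–4 days. Although this plastic is usually considered nonadhesive, the cells attach and renew themselves largely as individuals. The behaviour is established in H1, and laboratory experience with H9 and BGN1 is similar. Weakening of junctions by ROCK inhibition is a likely contributor. Surface and medium both matter: Matrigel retains colonies at this dose, and workers find that mTeSR requires a coating. For individual observation, choose bare plastic with conditioned medium.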